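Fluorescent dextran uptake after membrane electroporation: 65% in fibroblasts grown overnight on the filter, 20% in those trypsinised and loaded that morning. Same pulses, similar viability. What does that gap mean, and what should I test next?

The gap most likely reflects how tightly the cells contact the filter. Fibroblasts grown overnight spread and seal over many pores, concentrating the voltage drop across their membrane. Freshly trypsinised cells are round, cover fewer pores and let current leak around them, so the same pulse permeabilises them less. Trypsin also cleaves adhesion proteins, which slows sealing.

I would run an attachment time course next. Seed equal numbers on fibronectin-coated filters (about 10 µg/ml) and pulse after 0.5, 2 and 4 hours, alongside your overnight condition. Uptake that rises with spreading supports the contact explanation and shows the shortest wait you can use. Add a set lifted with EDTA or Accutase. If those recover sooner, the harvest is contributing.

Include unpulsed dextran controls for both preparations, since endocytosis and dextran stuck to the filter could inflate the 65%. Wash and image promptly, counting diffuse cytoplasmic signal rather than puncta. Check coverage after washing too, because loosely attached cells are easily lost and bare pores divert current.

If you need same-day delivery, try coated filters, a gentle spin at around 150 g for five minutes and two to four hours of attachment. Then raise the voltage in 10 to 20% steps while watching viability. If that still falls short, keep the overnight culture. Should you need to pulse within minutes on polycarbonate, spinning and fibronectin may not be enough. About 12 nm of alumina, applied by atomic layer deposition, may help cells seal sooner, but pilot it against your usual filter, as the benefit is uncertain for fibroblasts.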